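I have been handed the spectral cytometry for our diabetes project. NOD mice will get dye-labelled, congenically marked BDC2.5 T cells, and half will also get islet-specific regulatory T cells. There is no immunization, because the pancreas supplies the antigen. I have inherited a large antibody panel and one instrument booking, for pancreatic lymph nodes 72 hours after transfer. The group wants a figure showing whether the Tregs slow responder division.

What will actually be in my tube? It will hold only the cells still in the node at 72 hours. Control responders may have divided and moved on, while Tregs appear to keep divided cells in place. I could find more responders, with dimmer dye, in the very mice where suppression is working. Extra detectors won't help with that.

So I chiefly need more days and more organs. I'll run responders alone first to find early division, arrival in the spleen and the fall in node counts. Then I'll book consecutive harvests, provisionally days 3, 4 and 5, with at least three to five mice per group each day.

From every mouse I want pancreatic nodes, spleen, pancreas and a non-draining inguinal node. Beads will give me absolute counts, and the congenic marker will keep Tregs out of my gate.

I'll compare dye profiles by organ and day. With Nᵢ cells in generation i, my expansion index is ΣNᵢ/Σ(Nᵢ/2ⁱ), though that also misses emigrants. I'll skip it where divided or undivided cells are too few to fit. Resolution runs out by about nine divisions, so late samples may understate suppression.

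The panel needs Annexin V and a viability dye to check for death. This is a Th1 response, so I'll add CXCR3, since poor homing could also lower pancreatic counts.

How will I read it? Extra divided cells in the node, with fewer in spleen and pancreas, suggest retention. Treg nodes still filling while control nodes empty suggest delayed exit. Less dilution, lower counts across sites and unchanged apoptosis support reduced proliferation.

Retention is only inferred, from one infection model, and our timing may differ. To check, I'll give additional groups, with and without Tregs, the egress blocker FTY720 daily from just before transfer. If divided responders are nearly absent from the spleen and a proliferation deficit remains, exit cannot readily explain it.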